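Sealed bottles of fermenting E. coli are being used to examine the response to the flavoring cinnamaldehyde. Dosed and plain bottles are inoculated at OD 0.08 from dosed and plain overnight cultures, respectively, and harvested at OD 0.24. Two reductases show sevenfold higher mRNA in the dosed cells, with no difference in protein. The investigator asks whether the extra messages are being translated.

Harvested biomass is an inherited fraction, f = 0.08/0.24, plus new growth. Taking steadily growing controls as 1, stable protein totals fC + (1 − f) in controls and fT + 7(1 − f) with dosing, where C and T are the respective inoculum levels.

These totals match when C exceeds T by 12, even with normal translation. That is possible because plain overnights can accumulate inducing acetaldehyde while dosed ones clear their additive and relax. Absent stationary-phase markers do not exclude it.

Measure both inocula, and resample after about eight exponential doublings before claiming regulation.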